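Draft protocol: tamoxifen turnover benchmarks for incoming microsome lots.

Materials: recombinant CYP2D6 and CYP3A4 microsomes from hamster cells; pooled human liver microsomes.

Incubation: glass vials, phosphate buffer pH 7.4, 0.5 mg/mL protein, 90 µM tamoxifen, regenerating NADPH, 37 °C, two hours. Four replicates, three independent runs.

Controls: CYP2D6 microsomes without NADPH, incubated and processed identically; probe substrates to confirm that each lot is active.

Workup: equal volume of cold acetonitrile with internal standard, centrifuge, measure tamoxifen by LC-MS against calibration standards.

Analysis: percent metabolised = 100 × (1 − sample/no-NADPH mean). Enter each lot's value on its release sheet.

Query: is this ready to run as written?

The readout is loss of parent drug, so I need to know how much of the 90 µM could disappear. Microsomes from transfected mammalian cells usually carry modest amounts of P450, perhaps tens of picomoles per milligram. At 0.5 mg/mL, that gives roughly 5 to 50 nM enzyme. Allowing one to a few turnovers per minute for two hours, I get from under 1 µM to around 10 µM converted, with the upper end optimistic because activity decays. The recombinant lots will probably consume only a few percent. Liver microsomes may do better, but could still leave most of the drug untouched.

Subtracting two LC-MS measurements, each with perhaps five percent scatter, will barely resolve that. Replication helps, but cannot make it a useful way of distinguishing a good lot from one with half the activity. Probe substrates would confirm activity without rescuing this measurement.

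Recovery could matter even more. Tamoxifen is very lipophilic and poorly soluble at pH 7.4, so much of it will sit in membranes or precipitate. Glass and acetonitrile help, but some may still be lost with the pellet. The CYP2D6 blank matches only its own preparation, and a ten percent recovery difference in another lot or in liver microsomes would appear as 9 µM of metabolism. That could exceed the real signal or produce negative values.

I would not run this as written, because the release values would quite likely reflect recovery and noise more than turnover. Instead, quantify product formation over a short, verified linear interval, using 4-hydroxytamoxifen for CYP2D6, N-desmethyltamoxifen for CYP3A4 and both for liver microsomes, at a lower tamoxifen concentration of a few micromolar. Give each lot its own no-NADPH control, and report picomoles formed per minute per milligram.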